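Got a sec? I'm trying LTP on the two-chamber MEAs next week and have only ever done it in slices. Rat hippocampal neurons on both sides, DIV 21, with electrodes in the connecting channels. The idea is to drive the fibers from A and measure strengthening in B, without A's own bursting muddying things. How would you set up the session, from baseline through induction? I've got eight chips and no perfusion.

I'd quiet A with 10 µM NBQX, stimulate the channels, and induce with theta bursts. NBQX suppresses bursting while sparing conduction, whereas stray TTX could block your fibers even with A's level kept lower, and stray AP5 could block induction.

1. Use two chips as pilots, then three for LTP and three as shams with identical handling. Culture LTP is less reliable than slice LTP, so treat this as a first pass.

2. Keep the conditioned medium, at 37 °C with humidified 5% CO2 and a lid. You don't need perfusion. Without CO2, use covered, osmolality-matched HEPES saline.

3. Add NBQX to A, keeping its level about 2 mm lower than B's so flow opposes leakage. Wait 20 minutes and check that B remains active and that channel stimulation no longer sets off bursts in A.

4. Try biphasic pulses, 200 µs per phase, at about 200 to 800 mV, within your electrodes' limits. Choose a strength giving 40 to 50% of the maximal early response, with few bursts. If possible, reserve a distant channel as a control pathway.

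5. Record 20 to 30 minutes of stable baseline, pulsing every 20 to 30 seconds. Count spikes in B at roughly 5 to 25 ms, on electrodes chosen before induction.

6. Give ten bursts at 5 Hz, each with four pulses at 100 Hz. Deliver three such trains, 20 seconds apart.

7. Resume test pulses for 60 minutes. Compare minutes 40 to 60 with baseline and shams, counting each chip as one replicate. The channel spike is your fiber volley and should stay stable.

8. Finish with NBQX and 50 µM D-AP5 in B, and exclude responses that survive.

The big difference from slices is that B's axons also enter the channels. The final block identifies their antidromic spikes, but their collaterals still contribute synaptic responses, so claiming A-to-B specificity needs directional channels or an opsin in A.

If theta bursts fail in the pilots, try 60 to 100 pairings with local stimulation in B, about 10 ms after the volley arrives.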